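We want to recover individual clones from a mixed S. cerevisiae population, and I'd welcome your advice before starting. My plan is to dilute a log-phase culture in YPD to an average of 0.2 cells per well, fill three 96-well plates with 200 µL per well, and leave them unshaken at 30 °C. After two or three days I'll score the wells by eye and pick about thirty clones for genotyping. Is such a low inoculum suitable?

Yes, it suits this job. Sparse seeding causes trouble when you compare OD curves from unshaken yeast wells in YPD: the cells form separate microcolonies and the replicates disagree. That is why growth assays start at an OD600 of about 0.01 in 200 µL, which gives a lawn and consistent readings. You will be scoring by eye and picking clones, with no curves to compare. A discrete colony is just what you want, and a dense start would leave every well a mixture.

Carry out an ordinary limiting dilution.

1. Vortex the culture and check under a microscope that the cells are well dispersed, since a clump can found a mixed colony.
2. Count the cells with a hemocytometer.
3. Dilute serially in YPD to 100 cells per mL, mixing at each step. Add 0.7 mL of this to 69.3 mL of YPD to reach one cell per mL.
4. Dispense 200 µL per well, keeping the reservoir mixed. The three plates will take 57.6 mL.
5. Cover the plates, protect them from evaporation, and incubate at 30 °C without disturbing them.
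6. Inspect the well bottoms after two or three days. Mark wells with a single colony and pass over those with several.
7. Transfer the chosen colonies to fresh medium. If clonality is critical, streak each on agar and pick an isolated colony before genotyping.

Poisson statistics are the right guide here. At a mean of 0.2 viable cells per well, the fraction of wells with growth is 1 − exp(−0.2), or about 18%. You can expect roughly 50 positive wells out of 288, about nine in ten of them founded by one cell. That comfortably covers thirty clones, so go ahead with the three plates at your planned dilution.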